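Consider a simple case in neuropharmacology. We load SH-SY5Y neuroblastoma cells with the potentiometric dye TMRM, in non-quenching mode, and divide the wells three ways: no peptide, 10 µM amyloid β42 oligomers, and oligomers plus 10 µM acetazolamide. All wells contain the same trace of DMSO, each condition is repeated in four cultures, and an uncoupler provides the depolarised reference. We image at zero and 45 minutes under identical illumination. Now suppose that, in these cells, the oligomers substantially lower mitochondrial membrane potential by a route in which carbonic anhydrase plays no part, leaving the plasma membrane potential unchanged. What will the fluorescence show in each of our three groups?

We will see the untreated cells stay bright, while both oligomer groups dim substantially over the 45 minutes, and by about the same amount. Acetazolamide will give no rescue.

TMRM is a permeant cation that accumulates in mitochondria according to their membrane potential. In non-quenching mode, depolarisation lets dye escape and the signal falls, here towards the floor set by our uncoupler. Because the plasma membrane potential is unchanged, we can assign that loss to the mitochondria. Any slight bleaching or effect of DMSO is shared by all three groups.

We might wonder whether acetazolamide could shift the signal through some chemistry of its own. To do so, it would have to interfere with the dye or carry protons across the inner membrane. But it does not absorb at TMRM's wavelengths, and it is far too polar to be an effective uncoupler at 10 µM. It simply inhibits an enzyme that the oligomers do not need, so our two treated groups should match within the scatter of the four cultures.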